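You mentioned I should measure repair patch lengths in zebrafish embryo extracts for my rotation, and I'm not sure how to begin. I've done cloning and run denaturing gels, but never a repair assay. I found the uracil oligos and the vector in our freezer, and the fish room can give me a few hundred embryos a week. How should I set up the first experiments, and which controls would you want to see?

Start by showing that your extract repairs uracil, then measure patch length. These are starting conditions to optimize.

1. Check that the oligos match the vector and place the uracil within a 30 to 60 base restriction fragment. Anneal phosphorylated oligo to the single-stranded vector, extend, ligate and remove unclosed DNA with T5 exonuclease. Make a normal-base control in parallel. Uracil glycosylase plus APE1 should nick only the uracil plasmid.

2. Collect 200 to 300 embryos at one stage, say 24 hours. Dechorionate, deyolk and homogenize on ice in a minimal volume of HEPES buffer with 100 mM KCl, 10% glycerol, DTT and protease inhibitors. Spin, aim for at least 5 mg/ml protein and snap-freeze single-use aliquots.

3. Try 10, 20 and 40 µg of extract with 100 ng of plasmid in 25 µl. Include 5 mM MgCl2, 2 mM ATP, creatine phosphate and creatine kinase, and 20 µM dNTPs, lowering the one you radiolabel to about 5 µM. Label the nucleotide that replaces the uracil, and arrange radiation training first. Sample at 10, 30 and 60 minutes at 28°C.

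4. Stop with EDTA, SDS and proteinase K, purify, cut out the fragment and run a 15% denaturing gel. Full-length labeled fragment indicates completed repair, while shorter bands suggest unligated intermediates.

5. Once that works, cut at sites just 3′ of the lesion, and just 5′ to catch any upstream replacement. Label beyond the lesion position indicates longer patches. Correct for how many labeled bases each fragment can contain, and check that your design has these sites before building anything.

6. Measure patches on both relaxed and supercoiled plasmid. Ligated circles are relaxed, which hides long patches in frog egg extract and may or may not in zebrafish. Treat half with gyrase and ATP (three hours, 37°C), mock-treat the rest, repurify and check on an ethidium-free gel. Report topology, extract concentration and downstream sequence with your results, since each can shift patch length.

The controls I'd want are the normal-base plasmid, no extract, the uracil glycosylase inhibitor Ugi, and a proven mammalian extract or purified enzymes as a positive. If only the positive works, mix it with your extract to test for inhibition, often from yolk. If the normal-base plasmid labels heavily, suspect nicks and repurify it.

Freeze extract from your first few collections while you build the substrate, which usually takes longest.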